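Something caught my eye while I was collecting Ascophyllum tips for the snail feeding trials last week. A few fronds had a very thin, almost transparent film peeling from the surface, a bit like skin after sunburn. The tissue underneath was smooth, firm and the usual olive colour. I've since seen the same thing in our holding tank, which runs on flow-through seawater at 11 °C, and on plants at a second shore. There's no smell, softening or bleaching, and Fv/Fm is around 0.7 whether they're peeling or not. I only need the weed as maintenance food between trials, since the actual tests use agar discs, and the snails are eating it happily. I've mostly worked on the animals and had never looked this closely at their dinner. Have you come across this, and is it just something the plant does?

Yes, it's something the plant does, and it's well documented as epidermal shedding. Ascophyllum periodically sloughs a thin outer layer, mostly cell wall material, which carries away bacteria, diatoms and young epiphytes. It's one way that such long-lived fronds keep reasonably clean. Firm olive tissue underneath and an Fv/Fm around 0.7 are just what you'd expect of healthy weed, so carry on feeding it to the snails.

A quick swish in seawater before it goes in will remove loose film, and it's worth glancing at the outflow mesh in case the sheets collect there. Replace fronds as you normally would, discarding any that turn soft or smelly. As with any maintenance diet, mix fronds from several plants across the containers so that all the snails enter the agar trials with a similar feeding history.

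If you're curious, put a scrap of the film in a drop of seawater under a compound microscope. You can often see a honeycomb imprint of the cells beneath, along with the diatoms the plant has just got rid of.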